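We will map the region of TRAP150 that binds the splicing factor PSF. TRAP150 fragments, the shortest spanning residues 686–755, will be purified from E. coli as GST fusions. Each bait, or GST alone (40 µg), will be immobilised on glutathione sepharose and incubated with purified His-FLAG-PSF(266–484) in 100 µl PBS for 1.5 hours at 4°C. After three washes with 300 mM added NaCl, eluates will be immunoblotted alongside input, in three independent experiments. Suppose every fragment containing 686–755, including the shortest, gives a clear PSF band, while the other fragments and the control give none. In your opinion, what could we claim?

I start with what comes out of E. coli: the bait, some truncated products and possibly bacterial RNA. PSF(266–484) contains the RNA recognition motifs, so I wonder whether co-purified RNA could link it to the beads. For that to explain the pattern, RNA would have to accompany every fragment containing 686–755, fail to bridge with any other fragment, and hold both proteins through three washes at roughly 450 mM total salt. That is possible, but it is less likely than a protein contact. A nuclease-treated repeat with the shortest fragment would be a cheap confirmation.

Next the bait goes onto the beads, where GST, at 26 kDa, dwarfs the roughly 8 kDa shortest fragment. Could GST be capturing PSF? It would have to do so in the positive fusions while failing both alone and in all the negative fusions. At equal mass, the GST control actually supplies more GST molecules than any fusion. Its dimerisation and dense packing may strengthen a weak interaction through avidity, but the specificity still comes from the TRAP150 sequence, so I dismiss the tag as the explanation.

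Finally, PSF either stays bound or leaves in the supernatant and washes. Weak or rapidly dissociating complexes will be lost, as will binding by degraded or misfolded baits. That limits what I can say about the blank lanes, but it does not undermine the positive ones, particularly when several overlapping fragments agree.

I would claim that TRAP150 residues 686–755 are sufficient to bind PSF(266–484) in vitro, and that the use of purified proteins supports a direct interaction. It is the only binding region detected among the fragments tested. I would not yet claim that it is the minimal site, that binding has any particular affinity, or that full-length TRAP150 needs it in cells, which would require deleting or mutating it in that setting.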